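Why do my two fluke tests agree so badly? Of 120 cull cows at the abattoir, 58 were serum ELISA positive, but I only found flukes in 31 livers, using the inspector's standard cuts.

A gap like that is common, because the ELISA detects exposure while standard cuts find only some current infections. The first two causes below probably explain most of it:

- Antibodies persist for months after treatment or natural clearance, and cull cows have had years of exposure.
- Routine inspection misses roughly a third of infected livers, especially those with few or immature flukes. Your 31 could therefore represent about 45 infected cows. In untreated cows, a few easily missed survivors of an old infection can probably keep the ELISA positive for years.
- A few ELISA results may be false positives, particularly near the cut-off.

Cross-tabulate the results first. If nearly all 31 fluke-positive cows are seropositive, the ELISA is behaving as expected. If many are negative, check how blood samples were matched to livers on the line.

Next time, keep the seropositive livers that pass inspection, plus some seronegative controls. Open the bile ducts, slice at about 1 cm, squeeze the slices in warm water and sieve the washings. Score duct thickening and calcification too, since scarring without flukes suggests past infection. If you can't keep livers, sediment gall bladder bile for eggs, which cheaply reveals many missed adult infections, or run a faecal coproantigen ELISA.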